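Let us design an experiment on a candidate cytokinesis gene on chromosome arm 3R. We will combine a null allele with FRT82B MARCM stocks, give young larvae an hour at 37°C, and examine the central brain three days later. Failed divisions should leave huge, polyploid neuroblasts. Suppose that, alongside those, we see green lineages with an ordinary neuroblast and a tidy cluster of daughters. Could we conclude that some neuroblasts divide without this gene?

Ask first what green tells you. It says that GAL80 is no longer blocking GAL4. Recombination is one route to that, but in the larval central brain, neuroblasts also commonly stop expressing a perfectly intact tub-GAL80. Almost all of them stay green and hand the label to their daughters. Inherited chromatin might be responsible, though that is conjecture. With a standard FRT82B tub-GAL80 stock, you can get one or two clones per lobe with no shock at all. Your tidy lineages may therefore still carry a working allele.

We deal with this in three steps. First, set the dosage. Use one copy of GAL4 and two of tub-GAL80, placing both distal to the FRT on the same arm, so a single exchange removes the pair. In reporter lines, a second GAL4 makes background worse, while a second GAL80 removes it in some lines and only reduces it in others. That makes this the design to start from.

Second, measure your own cross. Shock some siblings, leave others unshocked, and keep age, food and rearing temperature alike. Count central brain neuroblast clones in about twenty lobes per group. If the unshocked group has plenty, count shocked larvae without FLP as well. Resist subtracting the unshocked number, because leaky FLP can make real mutants. And don't offer me clean wing discs as reassurance. Discs can be clean while the brain is not.

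Third, and this is what decides our question, genotype the tidy lineages by something that doesn't involve GAL4. An antibody against the gene product will flag suspects. A true mutant may retain old protein, however, and where that could fool you, the first thing to try is a GAL4-independent marker distal to the FRT on the GAL80 arm. True clones lose it.

Set aside every lineage that keeps the marker, and judge cytokinesis in those that have lost it.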